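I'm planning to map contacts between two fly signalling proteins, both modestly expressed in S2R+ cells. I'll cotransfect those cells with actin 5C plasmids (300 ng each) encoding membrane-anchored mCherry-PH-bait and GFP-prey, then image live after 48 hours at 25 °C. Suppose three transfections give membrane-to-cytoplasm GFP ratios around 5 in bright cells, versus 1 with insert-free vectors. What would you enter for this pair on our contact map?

A ratio of 5 against a baseline of 1, in three transfections, means the bait is pulling a substantial amount of prey to the membrane. Since this is a contact map and these are fly proteins in fly cells, I wonder whether a native partner could be holding them together without their touching.

What would that take? Each recruited prey molecule would need roughly one bridging molecule. Your two proteins are normally present at modest levels, and their dedicated partners probably are too, whereas actin 5C plasmids should push bait and prey far above those levels in bright cells. Nothing is boosting the bridge, so it would saturate, leaving most of the GFP cytoplasmic and the ratio sliding towards 1 in the brightest cells. You have fivefold enrichment in exactly those cells. A bridge would have to be unusually abundant and bind both proteins well, and nothing here points to one. Direct binding explains the result much more easily.

I'd enter the pair as a positive, very likely direct contact, with membrane recruitment in S2R+ cells listed as the evidence.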